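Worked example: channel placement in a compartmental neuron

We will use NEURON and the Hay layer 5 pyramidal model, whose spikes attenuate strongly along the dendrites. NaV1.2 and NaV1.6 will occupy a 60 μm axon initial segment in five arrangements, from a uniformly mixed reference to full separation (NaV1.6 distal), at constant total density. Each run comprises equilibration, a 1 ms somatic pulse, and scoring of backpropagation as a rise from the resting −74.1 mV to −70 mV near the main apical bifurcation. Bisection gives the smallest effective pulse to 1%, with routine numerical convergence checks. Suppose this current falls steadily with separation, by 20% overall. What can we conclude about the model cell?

A 1 ms somatic pulse either triggers an all-or-none spike or leaves a small transient that the dendritic cable filters heavily. At the main apical bifurcation, the subthreshold transient should be roughly a millivolt or two at most, whereas even a strongly attenuated spike gives a distinctly larger rise.

Could the 4.1 mV criterion make the threshold depend on the cutoff or recording site? That would require the dendritic response to grow smoothly through the cutoff. Here it jumps when the cell fires, so any nearby site or cutoff that separates the two responses gives essentially the same current. The low cutoff suits this model's attenuated spikes, and a steady 20% fall is far beyond the 1% search resolution.

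We can conclude that, at constant total density, placing NaV1.6 distally and NaV1.2 proximally lowers this model cell's threshold for a backpropagating spike evoked by a brief somatic pulse. The effect grows with separation, and the fully separated arrangement needs 20% less current than the mixed one.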